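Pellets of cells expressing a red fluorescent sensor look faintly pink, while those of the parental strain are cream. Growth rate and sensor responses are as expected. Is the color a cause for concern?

No, a faint pink pellet is normal for cells expressing a red fluorescent protein. The chromophore absorbs green and yellow light, and packing millions of cells together concentrates it enough to see by eye. The parental cells lack it, so they stay cream.

The color tells you that the protein is well expressed and its chromophore has matured. The main concern with strong expression would be a burden on the cells or a blunted response, and your normal growth and sensor behavior argue against both.

Carry on as you are. The tint even makes a handy check at harvest: if a pellet grown the same way looks unusually pale, check its fluorescence before committing it to an experiment.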